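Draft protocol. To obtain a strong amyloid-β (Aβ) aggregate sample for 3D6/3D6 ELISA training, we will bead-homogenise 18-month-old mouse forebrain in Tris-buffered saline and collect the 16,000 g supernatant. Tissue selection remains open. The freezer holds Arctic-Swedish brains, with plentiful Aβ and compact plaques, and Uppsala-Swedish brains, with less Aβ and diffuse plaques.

Comments. Part of each sample gets left behind, and a target concentrated in that part will be scarce however much you started with. Crab organs similarly yield little ecdysis-triggering hormone when dissection misses the small regions storing it. Here compact cores should stay in the pellet, so the richest brain may disappoint.

Diffuse deposits probably disperse on homogenisation, letting a brain with less Aβ give more signal. The evidence is limited, so confirm it.

1. Pilot both lines, expecting Uppsala-Swedish to lead at 16,000 g.
2. Respin a portion at 100,000 g, where the order should reverse.
3. Choose by volume times usable dilution at your working force.
4. If much of the signal sediments, mix while aliquoting and omit further clearing.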